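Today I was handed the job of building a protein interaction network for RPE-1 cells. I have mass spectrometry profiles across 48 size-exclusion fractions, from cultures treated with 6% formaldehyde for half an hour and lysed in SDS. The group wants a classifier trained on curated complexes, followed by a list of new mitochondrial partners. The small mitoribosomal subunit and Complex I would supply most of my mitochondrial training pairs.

Both of my main training complexes sit in or face the matrix, and these samples went through SDS. Only covalently joined subunits stay together in that detergent. Fixation can preserve eIF3, and even inner-membrane MICOS, while leaving these two largely monomeric. If I label them as positives unchecked, I may teach the classifier that free proteins of similar size interact.

So I need evidence of preservation for each compartment before training anything.

1. I will ask for the formaldehyde titration blots. Tubulin should be mostly above dimer size and GAPDH mostly at or below tetramer size. Those speak only for the cytosol, so I also need a known complex blotted from the matrix and every other compartment I intend to map.
2. I will confirm that extraction used 4% SDS at 37 °C or below, that separation used 0.2% SDS, and that reversal at 95 °C came after fractionation. A 1,000 Å column spans roughly 8 kDa to 2 MDa, but the standards must have run under the same denaturing conditions.
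3. For every peak, I will compute apparent mass divided by monomer mass. Values near one throughout a complex point to dissociation. Void peaks and ratios of about two or less stay out of both training and prediction.
4. I will take each complex's median pairwise Pearson correlation and read it alongside peak position. A high value among late peaks cannot establish assembly.
5. I will request a native separation. Anything intact there but monomeric here was probably undercrosslinked, and its interactions should come from the native profiles. Another dose or an NHS-diazirine reagent might help, though that is untested.

The matrix warning rests on few complexes, and I cannot say whether reagent access or chemistry is responsible. I will check the other matrix assemblies individually and mark any that fail as not assessable in this dataset.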